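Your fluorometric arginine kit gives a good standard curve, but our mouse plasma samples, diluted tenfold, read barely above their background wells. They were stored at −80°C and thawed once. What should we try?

My best bet is that tenfold is too dilute. Mouse plasma arginine is roughly 50 to 150 µM, leaving only 5 to 15 µM before dilution in the well. One thaw is unlikely to matter if you process promptly, since plasma contains arginase.

1. Check dilution first. Compare the expected amount per well with your lowest standard, then try twofold and fivefold dilutions, each with its own background well.
2. Plasma may be suppressing the reaction or raising the background. Use any cleanup step in the protocol, or deproteinize with a 10 kDa spin filter. Avoid acid precipitation unless the protocol allows it.
3. Check how long the blood waited before spinning. Mouse blood can lose most of its arginine in a couple of hours, probably to arginase, even on ice and without hemolysis. How often this happens is uncertain, so compare with fresh EDTA blood, spun immediately and the plasma quick-frozen.

To distinguish these on one plate, run pooled plasma at all three dilutions, filtered and unfiltered, with and without a midrange arginine spike. Good recovery (about 80 to 120%) with signal rising in stronger samples points to dilution. Poor recovery corrected by filtering points to protein interference or active arginase. Good recovery with persistently low readings suggests earlier loss, so include the fresh, unhemolyzed sample. If only that reads normally, collect again, since losses are too uneven to correct for.

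If the signal stays marginal, send us the raw readings, plate layout and lot number. LC-MS with labeled arginine is the best fallback, and very low arginine with high ornithine suggests conversion by arginase.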